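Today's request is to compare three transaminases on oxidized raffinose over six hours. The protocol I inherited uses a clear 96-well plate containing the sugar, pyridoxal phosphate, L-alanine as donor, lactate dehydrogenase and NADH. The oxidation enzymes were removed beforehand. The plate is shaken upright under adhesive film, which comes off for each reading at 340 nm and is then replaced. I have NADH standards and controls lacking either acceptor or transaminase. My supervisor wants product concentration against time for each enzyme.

Does anything I am measuring end up on the seal? That matters with 2-(4-nitrophenyl)ethan-1-amine, whose red precipitate reads poorly in suspension. With that donor I would shake the plate film side down, let a transparent deposit build on the adhesive, and keep the same film for every upright reading.

Here the donor is alanine. It becomes pyruvate, which the dehydrogenase reduces while consuming NADH. Everything remains in solution, so inversion would collect nothing and a fresh seal costs me no signal. I will follow the protocol as written.

One NADH is used for each amine formed. Product in mM is therefore the fall in absorbance at 340 nm, corrected for background loss in the controls, divided by the slope of my NADH standards in absorbance per mM. I will make the ordinary checks that NADH does not run out and that extra dehydrogenase does not raise the rate. Then I will plot all six hours for each enzyme and compare both the early rates and the amounts finally made.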